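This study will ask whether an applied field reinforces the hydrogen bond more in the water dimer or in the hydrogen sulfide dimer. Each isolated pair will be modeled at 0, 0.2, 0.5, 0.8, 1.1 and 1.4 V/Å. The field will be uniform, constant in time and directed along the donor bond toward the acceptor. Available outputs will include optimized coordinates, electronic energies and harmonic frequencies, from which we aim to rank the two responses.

The customary analysis would rank the dimers by how much their hydrogen bonds contract, but this would understate the response of water. Both dimers strengthen above about 0.5 V/Å. The length responds in hydrogen sulfide, whereas in water it remains almost constant throughout our range. Our primary outcome will therefore be binding energy relative to monomers experiencing the same field.

1. We will optimize each dimer at every field with CCSD/aug-cc-pVTZ and obtain harmonic frequencies at that level. The grid ends below the region, roughly 1.5–2.5 V/Å, where wavefunctions can fail to converge.

2. We will treat isolated water and hydrogen sulfide identically at all six fields, aligning their dipoles with the field. Field-free references will serve only for the zero-field point. Used elsewhere, they would add each substance's own field stabilization to its apparent binding and distort the comparison.

3. We will extrapolate CCSD(T) energies to the complete basis set limit and evaluate D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F). The gain for each dimer will be D(F) − D(0).

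4. Because D includes deformation and reorientation costs, we will also evaluate interaction energies at 0 and 1.4 V/Å. These will use the same subtraction and fields, with monomers fixed in their dimer geometries and orientations. Where the trends agree, D will suffice. Where they differ, we will present D as overall stability and the interaction energy as a description of the contact.

5. We will calculate the donor stretching red shift as ν(0) − ν(F), subtract the corresponding monomer shift, and compare the remainder with the energies. This will be secondary evidence only, since water red-shifts near 0.5 V/Å with almost no gain in binding.

6. We will tabulate lengths as structural results. At each field, the dimer with the larger D(F) − D(0) will be ranked as the more strongly reinforced.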